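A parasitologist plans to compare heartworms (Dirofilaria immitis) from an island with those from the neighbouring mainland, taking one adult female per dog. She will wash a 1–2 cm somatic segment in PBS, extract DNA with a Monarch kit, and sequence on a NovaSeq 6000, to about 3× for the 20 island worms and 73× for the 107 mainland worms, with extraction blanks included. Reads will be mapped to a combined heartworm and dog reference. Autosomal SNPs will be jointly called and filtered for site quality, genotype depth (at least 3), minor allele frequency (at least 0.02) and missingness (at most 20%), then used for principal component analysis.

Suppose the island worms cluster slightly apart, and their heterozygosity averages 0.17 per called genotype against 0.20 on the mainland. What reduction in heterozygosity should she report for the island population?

She should report no reduction yet, because the apparent 15% drop could come entirely from sequencing depth.

A heterozygote looks homozygous when every read samples the same allele. This happens 25% of the time with three reads, 12.5% with four and essentially never at 73×. Among island genotypes passing the depth filter, roughly 15% of heterozygotes would show only one allele, enough to turn 0.20 into 0.17. Joint calling does not reliably repair this, and these errors and missing calls could also produce the slight PCA separation.

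She should downsample the mainland reads to 3× and repeat both analyses using genotype likelihoods, or sequence the island worms more deeply.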